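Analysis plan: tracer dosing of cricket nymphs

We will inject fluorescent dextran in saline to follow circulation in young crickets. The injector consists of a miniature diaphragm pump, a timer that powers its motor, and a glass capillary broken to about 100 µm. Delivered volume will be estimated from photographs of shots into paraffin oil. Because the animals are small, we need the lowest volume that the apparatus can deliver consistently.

The search will hold the pump at maximum pressure and reduce volume through timing alone. Saline cannot leave the tip until pressure exceeds the capillary threshold, and each pulse begins with a stationary motor. A hard drive probably crosses that threshold promptly and consistently. A gentle drive fires erratically until pulses are long enough to make drops about twice as large.

1. We will load the actual tracer solution and begin at 10 ms with no flow restrictor. Steady-flow Poiseuille predictions will not guide this choice, because they can greatly overstate the output of a brief pulse.
2. At each setting, we will fire ten shots into oil, photograph them beside a scale, and convert each diameter using V = πd³/6. Diameters in millimeters give volumes in microliters. We will record the mean, standard deviation and number of misfires.
3. We will cut the duration in 1–2 ms steps until shots fail or scatter climbs sharply. The shortest stable duration becomes our candidate.
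4. We will then extend the pulse beyond 10 ms to locate the upper limit, which may lie at only a few tens of milliseconds.
5. Within the stable window, we will fit V = a + bt, where t is duration, leaving the intercept free. Excluded settings will be reported.
6. Pressure will be lowered only if the tip jets or larger doses call for more forgiving timing. That should improve linearity at the cost of a higher minimum.
7. Fresh drops will verify the candidate. For planning, we expect a few tens of nanoliters with a standard deviation near 15%.

Any change of needle, solution or pressure will trigger recalibration. These expectations rest on limited evidence, and the start-up explanation is untested. Backpressure inside a nymph may also alter delivery, so injection into animals will need its own pressure and duration sweep.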